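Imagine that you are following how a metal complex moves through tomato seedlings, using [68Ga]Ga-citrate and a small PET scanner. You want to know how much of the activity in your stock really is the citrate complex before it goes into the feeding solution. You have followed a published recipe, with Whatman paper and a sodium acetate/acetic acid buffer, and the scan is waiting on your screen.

Now, you will be tempted to call everything at the front product. But have you asked where gallium goes without citrate? In this system it can turn up in two places, at roughly Rf 0.2 and 0.95. The fast form is probably an acetate complex, although that is unconfirmed. Your product also lands at 0.95, so the scanner adds them together and your purity comes out too high.

What matters most here is the strip material. Keep the acetate buffer, but use iTLC-SG, which is glass fibre impregnated with silica gel. Free gallium now stops at about 0.1, and the citrate travels to about 0.9. Correct for background and decay, draw a boundary halfway up, and express the upper counts as a percentage of the total. Then run a second iTLC-SG strip in acid-citrate-dextrose. That carries both soluble species forward, so the share remaining at the origin is your colloid.

Laboratories do not all agree on this behaviour, so test it yourselves. Spot plain generator eluate, and trust your acetate system only if the product region stays empty.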